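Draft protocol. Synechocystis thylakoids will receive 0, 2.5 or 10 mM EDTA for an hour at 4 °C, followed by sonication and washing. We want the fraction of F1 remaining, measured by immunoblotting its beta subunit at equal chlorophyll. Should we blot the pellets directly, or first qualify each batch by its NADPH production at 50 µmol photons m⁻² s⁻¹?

Comments. Any extraction may shed weakly bound bystanders, much as isolating nuclei loses the regulator YAP1 while histones remain. Here EDTA will remove phycobilisome antennae alongside F1. In dim light, that holds the NADPH gain near 35%, against a doubling with antennae restored.

To mislead, however, the loss must affect the readout or its denominator. The beta band doesn't depend on light capture, and phycobilisomes contain no chlorophyll. Their departure cannot change F1 per chlorophyll, so neither an activity test nor antenna replacement is needed.

1. Wash the membranes twice in buffer with 10 mM MgCl₂, at 150,000 × g for an hour.
2. Load the pellets directly at equal chlorophyll, within the blot's linear range.
3. Report each beta signal as a fraction of the untreated signal.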